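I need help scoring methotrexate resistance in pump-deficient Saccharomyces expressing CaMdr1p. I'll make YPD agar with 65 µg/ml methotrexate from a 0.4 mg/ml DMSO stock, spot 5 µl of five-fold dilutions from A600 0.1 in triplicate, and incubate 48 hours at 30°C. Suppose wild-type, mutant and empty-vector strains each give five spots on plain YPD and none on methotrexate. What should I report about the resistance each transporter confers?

A spot assay reveals resistance when the drug stops the empty-vector strain while an active pump lets cells grow. That requires the rest of the plate, including the solvent, to permit growth.

Reaching 65 µg/ml from a 400 µg/ml stock takes about 16 ml of stock per 100 ml of medium, so your plates will contain about 16% DMSO. Yeast assays normally use around 1% or less, and growth is severely inhibited by roughly 10%. At 16%, the solvent alone is likely to prevent visible spots in 48 hours, whatever the transporter does. Plain YPD shows only that the inocula were viable. The failure of wild-type CaMdr1p, which should protect against methotrexate, fits this explanation.

You should therefore report the assay as uninformative about resistance. It would not show that either transporter is inactive, or that the mutant behaves like the wild type.

Make a stock of at least 6.5 mg/ml, which gives 1% DMSO or less at your target concentration, and repeat with a matching DMSO-only plate. Include a few methotrexate concentrations on either side of 65 µg/ml to find one where the wild-type transporter supports growth and the empty vector does not. Then score the mutant by its last growing dilution relative to those two controls.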